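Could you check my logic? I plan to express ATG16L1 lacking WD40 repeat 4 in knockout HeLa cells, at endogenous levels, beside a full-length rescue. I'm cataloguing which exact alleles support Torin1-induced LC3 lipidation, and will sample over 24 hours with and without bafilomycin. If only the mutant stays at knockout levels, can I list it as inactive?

A partial deletion does raise the possibility that leftovers are sabotaging the rest. Something similar may explain why infected mice can fare worse without one T-cell subset than without both. In ATG16L1, losing one repeat can abolish lipidation and FIP200 binding, while losing the whole domain can just delay induction and lower basal turnover. Results are mixed across labs, so anyone assigning functions to repeats should check for this.

But interference misleads only when you attribute the failure to the missing piece. Your catalogue concerns the allele itself, leftovers included, and your experiment tests that directly. Run it as planned and, given that result, list the allele as inactive in this assay.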